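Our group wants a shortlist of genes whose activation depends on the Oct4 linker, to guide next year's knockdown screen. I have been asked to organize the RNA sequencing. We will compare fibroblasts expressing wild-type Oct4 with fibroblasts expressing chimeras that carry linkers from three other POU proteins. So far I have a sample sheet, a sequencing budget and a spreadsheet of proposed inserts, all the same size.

The shortlist will inherit whatever differences are built into these proteins, so I need to start with the inserts. Their identical sizes suggest that someone counted backward from a conserved position. The homeodomain opens with a basic cluster, and wherever a donor's cluster is longer than Oct4's, counting can leave part of it in the insert. Genes responding to that extra residue beside the DNA-binding region would look linker-dependent. More replicates wouldn't expose the error, and all three chimeras could share it.

Here is my order of work.

1. I'll locate both flanking domains on structures or models, and open each swap after the last structurally equivalent residue of the POU-specific domain.
2. In each of the four parents separately, I'll mark the entire stretch of arginines and lysines, even where it precedes the formal domain edge.
3. I'll align each donor's stretch with Oct4's as a unit, first residue to first and last to last, with a gap inside the shorter.
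4. I'll end each insert just before the donor's cluster and continue from the first residue of Oct4's. This is the decision that matters most, and the inserts may end up different sizes.
5. I'll read both junctions of every assembly, checking that the cluster has Oct4's sequence, length and charge, with nothing added by the donor.
6. Where reasonable alignments disagree over a residue, I'll order versions containing and lacking it. A neutral replacement would help distinguish charge from spacing.

The variants and wild type must be run together at matched expression. A gene makes the shortlist only to the extent that its response holds across boundary variants. If we contradict a published swap, I'll compare junctions first.

Support for this precaution comes from a single paralog pair in mouse reprogramming, so I can't predict its effect on transcription. A small qPCR pilot with the variants would give me a first indication before we pay for libraries.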